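To learn whether a protein needs its six ATG8 autophagy partners, biologists change two amino acids in its binding motif. The mutant can lose one partner yet keep most others, possibly through neighbouring contacts, so its continued function is misread as independence.

To darken a fluorescent reporter, others change one supposedly essential splicing base. Many cells can still glow, probably because strong flanking sequence and abundant plasmid allow enough splicing. In both cases, a small disabling change leaves something that favourable conditions enlarge.

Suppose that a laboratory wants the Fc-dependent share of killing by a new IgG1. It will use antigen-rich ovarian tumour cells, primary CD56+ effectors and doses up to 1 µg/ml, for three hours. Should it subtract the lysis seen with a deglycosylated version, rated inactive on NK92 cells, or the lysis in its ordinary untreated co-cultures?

Glycan removal is the small change here. NK92 is the single partner checked, and a thick antibody coat resembles the plentiful plasmid. Any surviving activity would be subtracted away, making the Fc look less important than it is.

The second choice is safer. Primary cells are far more sensitive than NK92, and with them deglycosylated trastuzumab is only shifted about 200-fold, giving around 40% of its parent's lysis at 1 µg/ml. A new antibody may differ, so titrate both versions identically in each donor, subtract the untreated co-cultures from both, and test Fc independence with F(ab')2 fragments, which lack the Fc altogether.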